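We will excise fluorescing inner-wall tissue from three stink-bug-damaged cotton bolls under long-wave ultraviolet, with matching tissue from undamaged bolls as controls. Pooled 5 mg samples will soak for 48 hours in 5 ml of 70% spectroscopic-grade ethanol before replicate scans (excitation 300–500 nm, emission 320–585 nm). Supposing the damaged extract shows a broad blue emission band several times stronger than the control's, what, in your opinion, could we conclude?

Let's start with what reaches the cuvette. We have 1 mg of tissue per millilitre in both extracts, with the same solvent and soaking time, so we are comparing the soluble fluorescent material released by equal masses of tissue.

Could the ethanol supply the band? Spectroscopic-grade ethanol fluoresces very little, and whatever it contributes appears in both extracts. A shared background would shrink their ratio, so it cannot make one several times brighter. Solvent Raman scattering can fall in the blue, but it is relatively narrow and moves as we change the excitation wavelength. A broad band that stays put is easy to distinguish, and a solvent blank lets us subtract the remainder.

Could the control merely look dim because it absorbs more light? To lose severalfold that way, it would need roughly one extra absorbance unit, summed over the excitation and emission wavelengths. That is unlikely for such dilute extracts of pale inner wall under near-ultraviolet excitation, and the difference already agrees with what we saw in the intact tissue.

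Then we ask how far the comparison reaches. We chose glowing tissue from damaged bolls and compared it with unwounded tissue. Plants commonly accumulate fluorescent phenolics after injury or infection, so the material need not be peculiar to stink bugs. That leaves the measured difference intact, but limits what we can say about its cause.

We can conclude that the fluorescing damaged tissue in this pool yields substantially more blue fluorescence in aqueous ethanol than the control does, and that this extractable material probably contributes to the visible glow. Its excitation and emission maxima give us sensible candidate wavelengths for detecting damage. The band alone does not identify a compound or establish whether plant, insect or microbe made it. To claim specificity for stink bug feeding, we would also need mechanically punctured bolls.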